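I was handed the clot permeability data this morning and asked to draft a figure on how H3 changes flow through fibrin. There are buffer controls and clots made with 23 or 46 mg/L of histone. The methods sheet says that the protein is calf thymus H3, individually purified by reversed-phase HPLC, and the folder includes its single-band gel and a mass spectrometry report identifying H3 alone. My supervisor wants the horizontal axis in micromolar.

Does the thymus origin matter here? It would if this were the arginine-rich type VIII-S fraction, where I would expect mostly H4 and H2 variants and could not credit the result to H3. But this protein was isolated individually, and both the gel and the mass spectrometry confirm what it is. I can take the concentrations as written.

At 15.3 kDa, the two doses come to 1.5 and 3.0 µM. I'll plot permeability at those values beside the buffer controls, label the axis H3, and write the legend.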